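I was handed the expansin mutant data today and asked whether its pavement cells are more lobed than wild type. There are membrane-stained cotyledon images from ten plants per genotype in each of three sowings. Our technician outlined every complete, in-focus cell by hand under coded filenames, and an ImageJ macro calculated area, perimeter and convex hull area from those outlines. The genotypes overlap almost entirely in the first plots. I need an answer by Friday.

Before trusting an overlap, I want to know how cells got into the table. When software finds the boundaries, it can lose large, deeply lobed cells, and a mutant with extra lobing then looks more normal than it is. That would call for a separately traced sample.

Here, though, a person outlined every eligible cell without knowing its genotype. The macro only did arithmetic. No cell had to pass automated detection, so that source of bias is absent, and tracing along a diagonal would just give me a subset of what I already have. I can go ahead with the ordinary analysis.

First, I'll agree with the project lead on the smallest change in lobing that would matter biologically, and fix circularity as the main outcome before running any tests.

Second, I'll calculate each cell's circularity as 4π × area / perimeter² and its solidity as area / convex hull area. More lobing should generally lower both. I'll keep area alongside them to see whether cell size has changed.

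Third, I'll average each measure within each plant, since cells on one cotyledon aren't independent. That gives me thirty values per genotype, which I'll plot by sowing next to the full cell distributions.

Fourth, I'll fit the plant means with genotype as the effect of interest and sowing as a block, look at the residuals, and report the mutant's difference from wild type with a 95% confidence interval.

Finally, I'll read that interval against our threshold. If it excludes a meaningful change, I'll report that lobing is unchanged within that margin. If it lies wholly below zero, I'll report lower circularity, its size and whether solidity agrees. If it covers both zero and a meaningful change, I'll call the result inconclusive. The existing outlines are all I need for Friday.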